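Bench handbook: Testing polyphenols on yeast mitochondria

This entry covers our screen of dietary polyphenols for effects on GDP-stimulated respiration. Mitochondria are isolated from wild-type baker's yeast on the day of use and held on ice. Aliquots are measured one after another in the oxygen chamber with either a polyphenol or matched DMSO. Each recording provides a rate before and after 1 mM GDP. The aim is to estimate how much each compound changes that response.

A fresh preparation can respond to GDP far more strongly in its first trace than ever again. Expect about 2.3 times baseline once, then about 1.25 times for hours. Including that trace among three controls can make an inactive polyphenol appear nearly 60% inhibitory. Balanced ordering cannot cancel it, so steps 2 and 3 matter most.

1. Use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, adding ATP before succinate to steady the baseline. Omit phosphorylation inhibitors, because stimulation depends on phosphorylating the ADP made by nucleoside diphosphate kinase.

2. Run an untreated GDP trace first, marked in advance for separate reporting. This keeps it out of both means. Log time since isolation for every run.

3. Begin DMSO traces 15–30 minutes later. Calculate each response as the rate after GDP minus its own baseline, and continue until two consecutive responses agree within usual repeatability. Waiting alone may not suffice, since the roles of time and run order are unresolved.

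4. Interleave DMSO and polyphenol in balanced order, and average only these traces. Set replication from the plateau's scatter, because the increment is only around 50 nmol O/min/mg.

5. Close the comparison with another DMSO trace to show that the plateau lasted.

6. If the response seems weak, add 1 mM ADP after GDP before discarding the stock. On the plateau, expect about twice baseline. After the large initial response, expect ADP to lower the rate by about a quarter.

7. Confirm that oligomycin or carboxyatractyloside abolishes stimulation. Do this last, since carryover could imitate the drop.

These expectations rest on one laboratory's work with one strain, so recheck them for other organisms or GDP concentrations. They do not apply when the kinase is absent or phosphorylation is blocked.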